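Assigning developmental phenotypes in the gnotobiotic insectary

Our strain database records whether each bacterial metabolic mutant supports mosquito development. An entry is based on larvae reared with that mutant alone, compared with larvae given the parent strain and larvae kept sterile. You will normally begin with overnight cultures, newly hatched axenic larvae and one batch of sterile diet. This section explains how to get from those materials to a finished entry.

A quick run at 10⁸ CFU/mL can put "dispensable" beside a pathway that matters greatly. The likely reason is that larvae eat the added cells and obtain nutrients made in the culture medium.

1. Confirm that the mutant multiplies in rearing water, since this procedure depends on growth there.
2. Start every strain near 10³ CFU/mL on equal food, so that its biomass comes from the diet. For 50 mL, include 500 µL of washed cells at 10⁵ CFU/mL, and plate a sample. This default has limited evidence behind it, so raise it if a pilot shows the parent is unreliable.
3. Follow CFU in water and washed larvae, including fourth instars, because scarce bacteria can also stall development.
4. Rear a parallel set at 10⁸ CFU/mL. Recovery there is consistent with compensation by bacterial biomass.
5. Enter "candidate metabolic contribution" for impaired development with normal counts, pending complementation. Enter "ambiguous" when counts are also low, and test intermediate doses.
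6. Enter "no defect detected" only after normal emergence and timing from the low start, because a high-dose result cannot clear a pathway.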